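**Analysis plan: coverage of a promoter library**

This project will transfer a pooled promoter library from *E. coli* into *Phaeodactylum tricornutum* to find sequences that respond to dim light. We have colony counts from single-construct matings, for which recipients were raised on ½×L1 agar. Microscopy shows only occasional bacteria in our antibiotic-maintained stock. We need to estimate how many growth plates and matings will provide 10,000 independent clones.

Recipients will be raised for four days at 18°C under lights on ½×L1 agar supplemented with 5% LB. We expect this to approximately double both cells per plate and exconjugants per cell. Keeping our former medium could thus require twice the matings and four times the growth plates. Occasional bacteria do not justify that cost, although every harvest will be examined for overgrowth.

Because the expected benefit rests on limited work with a single strain, a pilot will include both growth media in replicate. Each mating will receive 200 µL of diatoms at 5 × 10⁸ cells/mL and the same donor suspension. All mating plates will contain LB. Recovery will last one day, since the roughly threefold higher count after two days may include siblings.

For each medium, we will record H, the cells harvested per plate, and Y, the colonies per whole mating. The required number of matings is M = 10,000/Y, and the required number of growth plates is M × 10⁸/H. Both will be rounded up.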